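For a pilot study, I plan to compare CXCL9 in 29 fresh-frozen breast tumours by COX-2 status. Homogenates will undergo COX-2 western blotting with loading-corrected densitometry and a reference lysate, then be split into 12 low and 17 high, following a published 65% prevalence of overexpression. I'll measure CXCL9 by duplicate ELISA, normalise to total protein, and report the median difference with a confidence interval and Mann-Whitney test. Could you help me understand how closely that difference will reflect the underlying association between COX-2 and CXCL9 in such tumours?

The cutoff is the first consideration, since prevalence estimates vary with assay and population, and 17 of 29 is actually 59%, whereas 65% would give 19. To matter, moving the boundary would have to change the separation between groups substantially. For a roughly normal log COX-2 distribution, the group means lie about 1.60 standard deviations apart with a median split, 1.63 with a 65% split and 1.75 with an 80% split. For a smooth association, the expected CXCL9 difference therefore barely depends on the choice. A sharp biological threshold could change that, but nothing here suggests one.

Measurement error also deserves attention, because densitometry will misrank some tumours. Those are mostly near the boundary, where a swap costs little. If roughly 70–80% of the measured variance is real, the difference shrinks by about 10–15%. Halving it would require blots dominated by noise, which is unlikely with unsaturated bands, loading correction and a reference lysate.

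Tissue composition affects interpretation. Immune and stromal cells can contribute both proteins, and total protein normalisation does not remove that contribution. This could matter considerably for a claim that COX-2 regulates CXCL9 within cancer cells, but it is part of the whole-tumour association being estimated here.

The median difference should therefore be a fair, mildly attenuated but imprecise reflection of the association in bulk tumour tissue. With groups of 12 and 17, the 95% interval will span roughly 0.9 within-group standard deviations on either side of the estimate. A true correlation of 0.3 would give a difference of only about 0.5 standard deviations, so a nonsignificant result would not exclude it. The plan is reasonable for a pilot, provided that the split is fixed beforehand and described as rank-based. A scatter plot and Spearman correlation would recover information lost by grouping.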